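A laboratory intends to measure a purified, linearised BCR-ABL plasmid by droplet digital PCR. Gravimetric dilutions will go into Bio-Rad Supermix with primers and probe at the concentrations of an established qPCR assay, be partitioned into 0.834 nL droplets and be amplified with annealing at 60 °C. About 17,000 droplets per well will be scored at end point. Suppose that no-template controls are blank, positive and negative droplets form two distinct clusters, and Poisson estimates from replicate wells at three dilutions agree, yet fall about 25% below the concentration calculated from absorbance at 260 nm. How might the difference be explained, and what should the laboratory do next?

Let's start with what each number counts. Droplet PCR counts partitions containing amplifiable target, while absorbance counts everything that absorbs at 260 nm.

We might first suspect the borrowed qPCR conditions, since slightly unsuitable annealing or primer concentrations reduce efficiency. At end point, though, a slower droplet still scores positive. To lose 25%, about a quarter of the templates would have to fail outright while the rest formed a distinct cluster. Marginal conditions usually give intermediate droplets or poor separation, so this is unlikely.

Next, does our material suit the counting method? It needs accessible molecules that partition independently. Supercoiled plasmid can amplify late or fail, but ours is linearised, and agreement across dilutions argues against inhibition or saturable losses to tube walls. Strand separation would raise the count. Damage within the amplicon could lower it, but a quarter of molecules damaged in so short a stretch would imply a badly treated preparation. Droplet volume may be off by a few percent, whereas we would need it to be about 0.63 nL.

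Now take the absorbance conversion. The familiar 50 µg/mL per absorbance unit assumes pure double-stranded DNA, and converting to copies assumes that all of it is our plasmid. A preparation from bacteria can retain RNA, host DNA and nucleotides even with a good 260/280 ratio. We need these to supply only a quarter of the signal, which is quite plausible, and the error would carry through every dilution.

So the likeliest explanation is that absorbance overestimates the plasmid, and we should provisionally use the droplet value as the amplifiable copy concentration. Next we should check the blank and the molecular mass, including the insert, measure the stock with a double-strand-specific dye, and look for contaminants and incomplete digestion by electrophoresis. A second droplet assay against the backbone would test for target-specific dropout. We should not tune the PCR to match the absorbance.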